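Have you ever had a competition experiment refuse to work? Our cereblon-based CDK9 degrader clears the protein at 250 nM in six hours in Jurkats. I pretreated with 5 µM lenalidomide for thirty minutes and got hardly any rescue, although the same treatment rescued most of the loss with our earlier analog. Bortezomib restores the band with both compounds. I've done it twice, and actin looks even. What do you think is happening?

I don't run experiments myself, but this looks most like incomplete competition. Lenalidomide binds cereblon fairly weakly, and you have only a twentyfold excess. If the new compound binds more tightly, accumulates better or forms a more cooperative ternary complex, a little free cereblon could clear CDK9 in six hours. Your earlier analog shows that the lenalidomide works, and bortezomib supports proteasomal loss without identifying the ligase.

I'd repeat with the degrader at 10, 50 and 250 nM for two hours, with and without a one-hour pretreatment of 50 µM lenalidomide or 1 to 5 µM iberdomide, which binds much more tightly. Leave the competitor in throughout, match the DMSO, and include competitor alone and the earlier analog. Judge rescue at the lowest dose giving about 70% loss, because a saturating dose can hide a substantial shift in potency. Rescue there settles it in favor of cereblon.

The next possibility is that the new compound also works without cereblon, especially if you changed the warhead or added an electrophile. Some kinase inhibitors destabilize their targets or act as glues for other ligases. Add lanes with the free warhead and, if you have it, the N-methylated glutarimide control. Loss with either points to a cereblon-independent route. Also include a one-hour pretreatment with 1 µM MLN4924. Rescue implicates a cullin ligase, though not specifically cereblon, while no rescue argues against cereblon.

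Less likely, the loss is partly secondary to toxicity, since CDK9 inhibition depletes MCL1 and Jurkats can enter apoptosis within six hours. Even actin doesn't exclude that. Probe the same lysates for cleaved PARP, and if it's prominent, add 20 µM Q-VD-OPh to see whether CDK9 still disappears.

If competition stays ambiguous, move to CRBN knockout cells. An existing knockout and parental pair in another responsive line will do. Degradation that vanishes in the knockout establishes cereblon dependence regardless of what lenalidomide does.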